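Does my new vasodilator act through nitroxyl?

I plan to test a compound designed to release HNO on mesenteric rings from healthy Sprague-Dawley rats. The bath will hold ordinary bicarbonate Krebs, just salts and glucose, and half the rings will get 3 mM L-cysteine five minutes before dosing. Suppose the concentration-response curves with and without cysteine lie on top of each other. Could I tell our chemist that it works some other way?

No, that overlap would be inconclusive. In healthy rat mesenteric arteries bathed in chelator-free Krebs, the cysteine treatment you describe misses even Angeli's salt, a known HNO donor. The rings relax almost fully with or without cysteine, so nothing on the trace warns you. Adding EDTA brings the inhibition back.

Make your Krebs with EDTA. The required concentration isn't established, so begin at the customary 26 µM or so and adjust. Then collect four full curves in rings from the same rats:

- Test your compound alone.
- Test it after 3 mM cysteine.
- Test Angeli's salt alone.
- Test Angeli's salt after 3 mM cysteine.

Don't borrow a positive control from another group of animals. Cysteine works in diabetic arteries in the very buffer where it fails in healthy ones.

Accept either a rightward shift or a reduced maximum as inhibition. For your compound, that would be evidence for HNO, though short of proof. Tell your chemist the response is cysteine-insensitive only if its curve stays put while Angeli's salt is clearly inhibited.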